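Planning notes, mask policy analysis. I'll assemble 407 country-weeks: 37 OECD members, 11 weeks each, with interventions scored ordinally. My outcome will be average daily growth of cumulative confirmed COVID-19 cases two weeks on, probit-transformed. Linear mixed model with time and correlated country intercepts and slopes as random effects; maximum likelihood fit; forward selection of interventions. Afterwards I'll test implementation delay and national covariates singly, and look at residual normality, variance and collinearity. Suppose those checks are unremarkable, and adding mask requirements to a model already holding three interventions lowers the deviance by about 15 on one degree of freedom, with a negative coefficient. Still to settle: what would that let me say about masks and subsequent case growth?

Let's start with what mixed models were built for: repeated measurements on independent units, with independent errors around each unit's trajectory and enough units to estimate the variances. We have 37 countries and few fixed effects, so maximum likelihood should understate variances by only several percent, roughly. Restricted maximum likelihood would barely move the coefficient, and ordinary maximum likelihood is the right choice for comparing these deviances.

Our errors are less ideal, because cumulative growth is smooth from week to week. Country slopes and time effects absorb much of that, though probably not all. A deviance drop of 15 gives a nominal p near 0.0001. It would need to be inflated fourfold to lose ordinary significance, or about twofold allowing for selection among, say, ten interventions. We should check an autoregressive fit, but weakening is likelier than disappearance.

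We also lack the random assignment of a designed experiment. Mandates arrive alongside changes in behaviour and testing, which could produce some or all of the association.

So we can say that stricter mask requirements were associated with slower growth of confirmed cases two weeks later, after accounting for the other three interventions and the modelled trends. That is consistent with a benefit, without establishing causation or measuring the effect of actually wearing masks.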